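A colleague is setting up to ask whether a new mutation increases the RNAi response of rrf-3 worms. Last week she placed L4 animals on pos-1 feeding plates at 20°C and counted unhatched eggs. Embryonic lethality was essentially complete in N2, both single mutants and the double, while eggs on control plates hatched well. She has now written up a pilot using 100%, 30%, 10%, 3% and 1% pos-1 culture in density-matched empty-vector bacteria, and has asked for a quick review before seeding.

Go ahead with the wide series as written. Crowding the mixtures between half and full strength is worthwhile when a clone works poorly in wild type and gives a nearly complete phenotype only in sensitized animals. Those animals may be barely over the knockdown threshold, so even a modest dilution can erase the response.

Here, undiluted pos-1 food already kills essentially all N2 embryos. The clone is potent, and nothing suggests that rrf-3 animals are only just responding. They may need far more dilution before any eggs hatch. A hundredfold range is a sensible way to find that point, whereas five mixtures above half strength could easily all give complete lethality.

Use the pilot to find the strongest mixture at which the more sensitive single mutant shows low lethality, around 5–20%, taking its background on vector into account. Add an intermediate mixture if two neighbors straddle that range. Then score the double and both singles on one batch of plates, keeping the temperature at 20°C and retaining the vector controls for each genotype.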